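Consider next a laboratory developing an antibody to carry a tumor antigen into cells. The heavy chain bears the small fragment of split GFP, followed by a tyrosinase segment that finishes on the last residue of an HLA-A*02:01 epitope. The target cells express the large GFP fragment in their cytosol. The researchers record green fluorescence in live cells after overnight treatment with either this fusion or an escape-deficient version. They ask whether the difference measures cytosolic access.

A hurried verdict that this signal is a surface artifact would throw away a sound experiment. You may remember that an antibody fusion ending at an epitope's final anchor can load MHC-I from outside. That matters when your evidence for delivery is peptide–MHC staining or T cell activation. In those assays, you add roughly 13–16 native residues so that presentation requires cleavage by the proteasome.

But look at what these researchers measure. Their light comes from two GFP fragments joining, and the large fragment is in the cytosol. A fusion sitting on surface HLA cannot reach it. Wherever the epitope ends, that binding produces no green fluorescence.

So analyze the experiment in the normal way. Select intact, living cells, subtract the fluorescence of untreated reporter cells, and compare the two carriers at matched doses and similar reporter expression. A reproducible increase over the escape-deficient version supports cytosolic access of the tagged cargo. Whether the antigen is later presented is a separate question, and they need no redesign to answer the one they asked.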